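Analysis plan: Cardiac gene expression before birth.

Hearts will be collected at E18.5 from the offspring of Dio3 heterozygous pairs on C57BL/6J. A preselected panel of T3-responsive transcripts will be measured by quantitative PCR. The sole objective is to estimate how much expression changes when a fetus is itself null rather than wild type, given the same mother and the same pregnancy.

Choice of reference. Wild-type littermates will serve as controls. They would be insufficient for a claim of normal development, because all genotypes from this cross are underweight around E14.5 and some wild types have cardiac or palatal defects. Such a claim requires matched pregnancies from wild-type parents. The present objective, however, concerns a fetus's own genotype within a shared pregnancy. Littermates hold the parents and the pregnancy constant, whatever produces the shared changes, whereas a separate cross would vary both.

Calculation. For each heart and transcript, ΔCt will be the target Ct minus the mean Ct of validated reference genes. We will model ΔCt with genotype and sex as predictors and litter as a block, using litters that contain both genotypes. The null minus wild-type estimate is ΔΔCt. With amplification efficiencies near 100%, fold change is 2^(−ΔΔCt). Tests will be adjusted for the number of transcripts.

Reporting. Fold changes and confidence intervals will be presented as within-litter genotype effects. The study will proceed with intercross litters alone.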